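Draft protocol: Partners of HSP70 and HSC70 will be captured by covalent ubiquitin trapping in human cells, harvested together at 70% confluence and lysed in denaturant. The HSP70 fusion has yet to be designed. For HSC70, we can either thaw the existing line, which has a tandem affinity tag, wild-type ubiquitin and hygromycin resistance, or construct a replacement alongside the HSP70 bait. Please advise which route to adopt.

Comments: Differences in cell state often trouble these comparisons, but harvesting together at one density deals with that reasonably.

Reusing a construct means inheriting all its parts, here including one that can shorten a protein's life. Wherever a probe hastens the turnover of what it records, the record is depleted, and by an amount that may differ sharply between near-identical proteins.

The stored fusion retains lysine 48, where chains probably form and commit HSC70's conjugates to the proteasome. Common partners would then be scored as HSP70-specific. A good HSP70 result would offer no reassurance, because that bait tolerates wild-type ubiquitin, whereas HSC70 can lose almost every hit. Construct the replacement as follows.

1. Build both baits with K48R ubiquitin.
2. Prepare matched ΔGG controls, which lack the last two glycines, and a ubiquitin-only control.
3. Confirm by blot that active baits form conjugate ladders and ΔGG versions do not.
4. Purify about twelve active and twelve ΔGG samples for each bait.
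5. Exclude ubiquitin-only hits, and check for HOP, HIP and HSP90 before comparing lists.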